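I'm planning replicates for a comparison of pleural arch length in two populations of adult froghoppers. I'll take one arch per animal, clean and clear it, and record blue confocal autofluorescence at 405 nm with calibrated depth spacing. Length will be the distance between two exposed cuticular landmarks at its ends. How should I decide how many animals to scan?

Counting paired arches as independent is the usual worry, but you take only one from each animal.

You are imaging two materials in one channel, which misleads whenever their combined light is attributed to just one. In these arches, chitinous cuticle and resilin are poorly separated by blue autofluorescence. Measuring resilin therefore calls for Acridine Orange (488 nm excitation, 520–580 nm emission), with 405 nm kept for cuticle.

That overlap will be in your stacks, but it cannot move a landmark on the outer surface, and you never have to decide which voxels are resilin. Go ahead unstained, collecting 410–465 nm. Measure about ten animals per population to estimate the spread of lengths, choose the smallest difference you care about, and use both in an ordinary two-sample power calculation to set your numbers.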